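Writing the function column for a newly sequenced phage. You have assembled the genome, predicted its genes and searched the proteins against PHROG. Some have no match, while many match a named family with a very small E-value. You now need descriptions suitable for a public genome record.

Copying each top hit can put a gene in the wrong biological process. An E-value measures resemblance to a family and cannot tell you whether that family was named correctly.

Confirm membership with HHblits profiles built against UniRef30, accepting PHROG hits at probability at least 80% and E-value at most 1e-4. Look for normally single roles that appear twice. Then search pdb70 with every profile, including the confidently named ones. Consider hits above 80% probability with E-values below 1e-3, make sure they cover more than one small domain, and read the neighboring genes.

When structure and context agree on another function, override the name and record the original label, release and evidence. If they conflict or reveal nothing, write "uncertain". Check that relatives share the arrangement and that another gene fills any essential role you removed.

For instance, phrog_800 is "terminase small subunit" in the September 2021 release. In Kuttervirus it duplicates that role, lies among nucleotide metabolism genes and matches kinase structures, so write "putative deoxynucleoside kinase". Position alone would not justify this change.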